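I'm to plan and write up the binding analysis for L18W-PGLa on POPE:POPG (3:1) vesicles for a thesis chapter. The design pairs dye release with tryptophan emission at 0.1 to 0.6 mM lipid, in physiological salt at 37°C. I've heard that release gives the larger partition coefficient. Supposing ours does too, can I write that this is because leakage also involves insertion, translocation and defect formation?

No, I can only offer that as a candidate. What I can state outright is that, in this system, the leakage coefficient is up to about eight times the tryptophan one. Those later steps might be responsible. But the spectra might instead score peptide lying on the surface, with its tryptophan wet, as unbound. Comparing unlike concentration ranges could add to the difference as well. My proposed sentence would quietly declare the spectra correct, and a disagreement cannot establish that.

What the chapter needs most is an independent measure of free peptide. Ahead of the main series, I'll choose two or three peptide and lipid combinations common to both assays, remove the vesicles by ultrafiltration, and quantify the filtrate. Buffer, temperature and incubation time must be the same throughout. Peptide without lipid goes through the device too, so I don't mistake filter losses for binding.

For the leakage estimate, I'll fit equal-release doses P against lipid L using P = x(L + W/K). Here x is bound peptide per lipid, K is the coefficient, and W is 55.3 M water.

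For the spectral estimate, I'll give dye-free samples an hour to equilibrate, excite at 280 nm under stirring, and take off vesicle backgrounds. A buffer-only peptide standard gets one log-normal band, near 355 nm. Samples get two, with the free position and width frozen and all else adjustable. The bound peak should land near 330 nm. Free peptide F is the standard's concentration scaled by sample free amplitude over standard amplitude, giving x = (P − F)/L and K = xW/F.

That K changes non-monotonically with peptide and lipid, by twofold or more with lipid, so I'll span the actual incubation concentrations before dilution. Spectra will be my default, overruled by filtration where they clash. Even then, learning which number is closer wouldn't by itself prove my mechanism.

I'll call both coefficients apparent and write, "The difference may reflect events after binding, surface-bound peptide counted as free, or any mismatch in concentration ranges."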